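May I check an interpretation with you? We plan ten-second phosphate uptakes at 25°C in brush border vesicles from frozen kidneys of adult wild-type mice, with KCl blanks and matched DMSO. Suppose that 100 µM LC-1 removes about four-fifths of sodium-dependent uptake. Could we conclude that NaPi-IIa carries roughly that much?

Whenever one treatment defines a contribution, bystanders that it also disables get counted with the target. Liposomes intended to kill abdominal macrophages, for example, kill liver macrophages too, confusing which population caused an outcome. But the bystander has to contribute to the measurement.

LC-1's bystanders are NaPi-IIb and NaPi-IIc, which supply 20–40% of uptake in human kidney vesicles and inflate the estimate accordingly. Yours come from mice, where those two carry almost none, so blocking them takes away next to nothing.

Yes, then, your conclusion would hold. Subtract the KCl blanks, divide the drop under LC-1 by the vehicle value, and report it as NaPi-IIa's approximate share.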